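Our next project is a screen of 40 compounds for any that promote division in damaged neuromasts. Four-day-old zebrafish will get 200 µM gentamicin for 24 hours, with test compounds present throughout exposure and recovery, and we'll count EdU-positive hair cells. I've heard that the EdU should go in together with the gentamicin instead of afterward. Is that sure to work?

It does detect a regenerative increase, whereas lab experience is that EdU added afterward can miss some or all of it. But it hasn't been shown to be the better schedule, and it may leave out later divisions that your compounds promote.

Before committing the library, run four groups of about ten wild types: gentamicin-treated and untreated, each given 500 µM EdU for either the day of exposure or the day following washout. Chase every group for 48 hours in plain medium.

Screen with the window in which injury adds labeled hair cells. If it adds them in both, keep EdU present for both days. If it adds none, make sure that killing, regrowth and EdU detection all occurred before you proceed.

In the screen, compare each compound with gentamicin plus vehicle on an identical schedule, and count total hair cells at washout and after recovery.

If there's no time for the preliminary run, add EdU with the gentamicin, chase for 48 hours, and define hits as compounds that increase hair cells derived from precursors labeled during exposure.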